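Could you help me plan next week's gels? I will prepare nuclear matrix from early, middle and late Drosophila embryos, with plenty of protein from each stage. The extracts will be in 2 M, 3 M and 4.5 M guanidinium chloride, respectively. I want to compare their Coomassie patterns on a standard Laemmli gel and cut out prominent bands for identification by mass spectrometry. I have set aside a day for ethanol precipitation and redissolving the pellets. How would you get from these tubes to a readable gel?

You can skip the precipitation day. Abundant fly nuclear matrix extracts in about 3 M guanidinium chloride give usable patterns and reproducible in-gel identifications without cleanup. An aggregate will form in the wells because guanidinium precipitates dodecyl sulfate, but enough protein still enters the gel with this handling.

1. Bring every extract to about 3 M, since uneven salt can distort lanes. For volume V at molarity C, add V(3 − C)/5 of 8 M stock to weaker samples, or V(C/3 − 1) of water to stronger ones. Per 100 μl, your early extract needs 20 μl of stock and your late extract needs 50 μl of water. Allow for these dilutions when matching protein loads.
2. Mix 100 μl of each with 25 μl of 5× Laemmli buffer, boil and load.
3. Run at 80 V until the aggregate has formed and the dye front is in the stacking gel.
4. Switch off the power, flush the wells and replace the buffer in the gel compartment.
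5. Finish the run, stain and cut your bands.

Why does protein get through? Probably SDS-coated protein enters early and leaves the precipitate behind, but that explanation is unconfirmed. Much protein could instead be washed away, with your generous input hiding the loss. Neither account changes the plan for a qualitative comparison. The procedure works, though it has not been shown to beat cleanup or to need every step.

If amounts become important, check recovery with a similar guanidinium-free protein mixture. In well-separated lanes, run your usual load untreated, in 3 M guanidinium, and ethanol-precipitated from 3 M, plus an untreated half load. Flush, stain with Coomassie and judge only bands that visibly weaken at half load. Use direct loading if it matches the full untreated lane, and otherwise take whichever treatment comes closer.

For next week's patterns and identifications, match the salt, load directly and flush.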